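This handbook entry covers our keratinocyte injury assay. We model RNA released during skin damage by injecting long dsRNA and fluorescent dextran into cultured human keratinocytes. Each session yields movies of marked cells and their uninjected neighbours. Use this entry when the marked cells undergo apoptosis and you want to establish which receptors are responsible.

1. Film control, PKR-deficient, TRIF-deficient and doubly deficient cells over hours 3–24. Screening only cytosolic receptors misses endosomal signalling within injected cells, however healthy their neighbours look.
2. Repeat after six hours in 20 mM ammonium chloride. Protection with stress granules intact implicates endosomes.
3. Apply external poly I:C and drug-activated PKR singly and jointly. PKR depletes the caspase 8 inhibitor cFLIP, so an otherwise tolerated TRIF signal can become fatal.
4. Confirm the receptor by deleting TLR3, because this model comes from HeLa and keratinocytes may differ.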